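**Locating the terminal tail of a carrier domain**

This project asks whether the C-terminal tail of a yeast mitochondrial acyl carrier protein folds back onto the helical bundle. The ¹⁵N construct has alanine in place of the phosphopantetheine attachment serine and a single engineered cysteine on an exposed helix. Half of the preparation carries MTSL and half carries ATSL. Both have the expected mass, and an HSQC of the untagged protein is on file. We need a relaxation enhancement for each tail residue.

Use the ATSL sample as the diamagnetic reference. ATSL becomes a concern on a mobile phosphopantetheine arm, which it can restrict in two long-lived states that double the peaks. That setting calls for reducing the MTSL sample with ascorbate. This construct lacks the attachment serine, so it has no arm, and its label sits on an ordinary surface cysteine.

1. Match buffer, pH, concentration and temperature between the samples, because each can change relaxation independently of the radical.
2. Overlay the ATSL and untagged spectra. As with any reference, single peaks and small shifts support the assumption that the tag is harmless.
3. Measure amide proton R₂ in both tubes, starting with delays near 0, 8, 16 and 24 ms. Adjust these so that they cover the observed decay.
4. Calculate Γ₂ = R₂(MTSL) − R₂(ATSL), which isolates the contribution of the unpaired electron.
5. Plot Γ₂ along the tail. Record bleached peaks only as approaches within roughly 10 Å, possibly brief ones, because a missing signal supplies no rate.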